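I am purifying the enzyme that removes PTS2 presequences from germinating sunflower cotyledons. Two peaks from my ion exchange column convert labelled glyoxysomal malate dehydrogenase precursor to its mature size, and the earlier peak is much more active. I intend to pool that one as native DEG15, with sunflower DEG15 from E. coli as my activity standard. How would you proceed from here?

Hold off on pooling. That precursor is cut correctly even by unrelated proteases, or by DEG15 in its general protease form, so your stronger peak could be either. Retest both peaks on labelled thiolase and glyoxysomal citrate synthase precursors, alongside buffer controls and mature markers. Follow only fractions that turn both into distinct mature-sized bands absent from the controls. Test your standard likewise, since soluble bacterial DEG15 can fail despite added calcium and calmodulin. Reaction conditions remain unvalidated, so if everything fails, try authentic plant DEG15 dimer before discarding fractions.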